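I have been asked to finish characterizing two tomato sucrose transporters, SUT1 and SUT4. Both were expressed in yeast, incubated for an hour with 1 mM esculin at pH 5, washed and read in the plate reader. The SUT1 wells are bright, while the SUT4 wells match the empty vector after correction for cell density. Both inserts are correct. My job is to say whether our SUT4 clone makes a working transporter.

The silent clone belongs to the low-affinity SUT4 clade, yet it received a concentration suited to SUT1. Since v/Vmax = S/(Km + S), an illustrative Km of 8 mM puts it at 11% of capacity when the substrate concentration S is 1 mM. If capacity is also small, a working protein could vanish into background. My bright SUT1 wells cannot exclude that.

I will compare 1, 2, 4 and 8 mM esculin, fully dissolved in 25 mM phosphate at pH 5, with empty vector at each level. Each pellet gets 200 µL and 60 minutes of shaking at 30 °C. After two washes, I will read at 367 nm excitation and 454 nm emission and divide by OD600. Wherever the strains separate reproducibly, I will check that 20 mM sucrose suppresses uptake more than glucose or sorbitol does.

The case for 8 mM rests on potato SUT4, and other labs' results are mixed, so my own series must decide. If nothing separates, I will try radiolabelled sucrose before calling the clone inactive.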